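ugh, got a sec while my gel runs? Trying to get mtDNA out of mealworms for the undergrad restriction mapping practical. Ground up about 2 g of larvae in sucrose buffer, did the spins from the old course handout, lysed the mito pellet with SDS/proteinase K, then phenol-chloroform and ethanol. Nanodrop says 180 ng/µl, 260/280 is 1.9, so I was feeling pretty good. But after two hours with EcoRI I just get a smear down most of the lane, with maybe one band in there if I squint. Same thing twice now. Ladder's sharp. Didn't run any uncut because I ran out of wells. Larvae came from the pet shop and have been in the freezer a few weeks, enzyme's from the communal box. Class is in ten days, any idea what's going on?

My bet is mostly nuclear DNA, which EcoRI cuts into a smear. Freezing damages nuclei and mitochondria, and the Nanodrop can't tell mtDNA from nuclear DNA or RNA. Next likeliest is degradation by gut nucleases, then a contaminated enzyme or buffer.

On your next gel, run uncut DNA, DNA incubated in buffer alone, your digest, and lambda cut with the same EcoRI. If the uncut runs high and only your digest smears, it's nuclear DNA. Smeared uncut means it was already degraded. Smearing after buffer alone means nuclease, so re-extract and use fresh buffer. If lambda smears, replace the enzyme and buffer.

I'd buy live larvae today, starve them for a day or two, chill them and remove the guts. Homogenize gently in ice-cold sucrose buffer with EDTA, spin twice at 800 × g for 10 minutes, then pellet at 10,000 × g for 15. Put the washed pellet through a plasmid miniprep, which favours small circles and removes RNA. Expect a low yield, and aim for 100–200 ng per lane, with bands totalling about 16 kb. If background persists, treat the intact mitochondria with DNase and magnesium, then stop with EDTA and wash before lysis. Nuclear DNA can survive the slow spins, so you could also clear half a batch again at about 6,000 × g, then pellet its supernatant at 13,000 × g, 10 minutes each. That may cost too much mtDNA in mealworms, so compare digests of both pellets before discarding either.

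If you haven't got enough for the class by day five, switch to lambda or a plasmid, which teaches the same mapping.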